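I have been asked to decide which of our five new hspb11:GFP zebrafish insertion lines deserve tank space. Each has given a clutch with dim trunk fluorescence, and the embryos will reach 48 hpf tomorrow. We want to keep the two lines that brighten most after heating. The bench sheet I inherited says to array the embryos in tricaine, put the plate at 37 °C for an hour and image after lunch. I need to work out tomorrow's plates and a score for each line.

The usual routine of anesthetizing, arraying and then heating saves handling, but it could make all five lines look useless. Mild heat apparently drives this reporter by making the muscles work harder. If tricaine keeps them quiet for that hour, I should expect no induction, and I would be choosing lines by noise. The anesthetic has to wait until the camera is ready.

First, I will split each line's fluorescent embryos into four sets of 20–30. Two sets will be in ordinary medium, one heated and one left at rearing temperature, and these will decide the ranking. The other two will get the same temperatures in about 640 μM tricaine, to show whether each line's response depends on activity.

Next, I will put them in small wells where they can still flick their tails, and give the heated sets their hour at 37 °C. I need to look in and see that the undrugged embryos really are moving more. Afterward I will rinse every set alike and return it to the incubator.

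Between four and five hours later, I will anesthetize them all, turn them onto their sides and measure a fixed trunk region at fixed settings. I do not need to separate notochord from muscle.

Each line's score will be its heated mean over its own unheated mean, using the ordinary-medium sets. I will keep the two highest, provided their increases clearly exceed the spread of the controls. I will calculate the same ratio within the tricaine sets and expect about one.

That expectation rests on a single reporter line, and insertion sites can change how a transgene behaves. If one of ours brightens under tricaine too, I will check that its embryos were fully immobilized and retest it before treating it as equivalent to the others.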